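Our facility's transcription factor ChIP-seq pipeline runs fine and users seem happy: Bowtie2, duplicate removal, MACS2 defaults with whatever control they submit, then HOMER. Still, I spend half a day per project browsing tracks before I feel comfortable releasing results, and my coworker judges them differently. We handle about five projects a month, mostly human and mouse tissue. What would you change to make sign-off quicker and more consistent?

I'd add a one-page QC report with pass, review and fail criteria that you both agree on, and limit browsing to a fixed set of automated snapshots. MultiQC can assemble most of it from your existing pipeline plus deepTools and phantompeakqualtools.

Reasonable starting targets are 20 million usable fragments per replicate, a nonredundant fraction above 0.8, FRiP above 1%, NSC above 1.05 and RSC above 0.8. With replicates, add IDR rescue and self-consistency ratios below 2. Remove ENCODE blacklist regions first, and show whether the expected motif is centered on summits and how its frequency falls with peak rank. Usable tissue samples often miss one target, so a single miss should only trigger review.

The pipeline step I'd tighten is accepting whatever control arrives. Input, IgG and no control can give very different peak lists from the same ChIP, and a shallow control makes MACS2 scale the ChIP down. Ask for matched input at comparable depth, and print control type and usable depth on the report. Even matched input can add weak peaks where it underestimates the ChIP's background. An extra call without the control is cheap, so run both at the same fixed fragment length and review any severalfold change in peak count. If the control mainly adds flat, motif-poor peaks, release the no-control list minus sites with an obvious pileup in the control. Otherwise keep the control, which matters especially for tumors with amplifications.

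For the visual check, have an IGV batch script capture ChIP and control at about 20 loci, split among known targets and randomly chosen strong, middling and borderline peaks. Ask users for their expected motif and three positive loci at submission, so you aren't researching the factor at sign-off.

To calibrate, score ten past projects independently, including some poor ones, and turn each disagreement into a written rule. After that, passes need one reviewer and perhaps 20 minutes, borderline projects get both of you, and failures go out with a standard explanation and a suggested next step.

Moving to nf-core/chipseq would supply much of this QC and makes sense if maintenance is also a burden. At five projects a month, though, I'd keep what works and spend a few days adding the report.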